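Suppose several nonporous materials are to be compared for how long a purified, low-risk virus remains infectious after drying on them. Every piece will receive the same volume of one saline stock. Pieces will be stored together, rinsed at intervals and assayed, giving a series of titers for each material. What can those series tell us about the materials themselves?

Begin with what the pipette controls. A drop of concentration C and volume V delivers C × V infectious units. The surface determines the area A that the drop wets, so the deposit has density D = C × V / A.

For purified influenza virus or feline calicivirus in saline on plain glass, D sets how long virus remains detectable. Ten times the area cuts that time about fivefold, whereas unequal doses at the same D last about equally long. With other viruses and materials, this is a dependence to anticipate and test.

Now give two materials identical drops. C and V cancel, leaving D₁ / D₂ = A₂ / A₁. A surface on which the drop covers triple the area starts at a third of the density. The comparison therefore changes two things together, and the titers alone cannot apportion the result between them.

To remove the density difference, solve for concentration: C = target density × A / V. A target of 10⁴ units/mm² calls for 4 × 10⁴ units on 4 mm² and 9 × 10⁴ on 9 mm². This equalizes density but not drying time, and it may close much or little of a survival gap. The procedure follows.

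1. Photograph drops beside a scale, time their drying and report D for every material.
2. If footprints differ, give the most and least wettable materials both identical drops and drops adjusted by the formula.
3. Measure recovery as soon as the drops dry, since the assay counts only virus that rinses off.
4. At fixed temperature and humidity, sample from deposition until nothing is detectable. Fit log titer against log time, omitting time zero, and report when each curve reaches a shared detection limit, with confidence intervals.

If matching closes the gap, credit spreading and match the full series. If a gap remains with equal recovery, assign that remainder to drying or the material.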